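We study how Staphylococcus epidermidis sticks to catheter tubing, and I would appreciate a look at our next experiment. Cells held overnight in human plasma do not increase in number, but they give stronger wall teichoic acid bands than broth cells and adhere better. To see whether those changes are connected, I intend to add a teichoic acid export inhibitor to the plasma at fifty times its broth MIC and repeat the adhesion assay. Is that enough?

You first need to show that the treatment stops the polymer accumulating in plasma. A large multiple of the MIC cannot establish that. With non-replicating S. aureus in serum, the export inhibitor targocil leaves D-alanylated teichoic acid above broth levels even at 128 µg/ml, while the first-step TarO inhibitors tarocin A1 and tunicamycin can hold it at baseline. The evidence is narrow and may not carry over to your species, so compare both steps.

Run your export inhibitor, tarocin A1 at a starting dose of 64 µg/ml, and tunicamycin at 128 µg/ml in separate cultures for the whole incubation. Include exponential broth cells and untreated cells in the same plasma batch. Check by plating that no dose kills.

Extract equal cell numbers, quantify polymer by native electrophoresis with alcian blue, and determine D-alanine enzymatically in those extracts. Calculate (treated − broth)/(plasma − broth) for each. Test adhesion only with treatments scoring near zero, and adjust or replace the others. Otherwise, unchanged sticking could simply mean unchanged polymer. Because tunicamycin can also inhibit peptidoglycan synthesis, look for agreement with tarocin A1 and measure peptidoglycan alongside.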